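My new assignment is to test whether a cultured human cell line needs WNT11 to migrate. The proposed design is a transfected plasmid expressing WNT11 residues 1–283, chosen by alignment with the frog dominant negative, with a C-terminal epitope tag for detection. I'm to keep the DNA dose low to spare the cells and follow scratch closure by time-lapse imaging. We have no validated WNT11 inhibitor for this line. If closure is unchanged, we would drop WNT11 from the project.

An unchanged scratch would mean little unless I knew the construct inhibited. In Xenopus embryos given mRNA, human 1–283 is weak and 1–271 is stronger, although the same 12-residue deletion weakens frog Wnt11b. If the human pattern carries into culture, I could discard a gene that matters.

I can't just swap in 271 and trust it. Even in frogs, plasmid-delivered human 271 lowers the patterning gene nodal1 less than the frog inhibitor does, and its success as embryo mRNA doesn't vouch for mammalian cells, low doses or a tag.

First, I'll build both 283 and 271 with native endings. One frameshifted tail almost abolishes the longer form's activity in embryos, so I'll treat tagged copies as separate constructs that must earn their place.

Second, I'll transfect equal amounts at the dose we intend to use, with full-length WNT11 and empty vector in neighboring wells.

Third, I need a response that distinguishes lost signal from surplus signal. Slower closure might come from either. A β-catenin reporter is no safe substitute, because full-length and shortened WNT11 both lower it in frog embryos. I'll look for a response in our line that differs between WNT11 knockdown and overexpression, then score the truncations on that.

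Fourth, I'll let function decide, however bright the bands are. If 283 inhibits clearly and is no worse than 271, it stays. If 271 is better, I'll take it and try reversing its effect with graded amounts of full-length WNT11, since too much could disturb the cells by itself.

Finally, if neither does much, I'll check their abundance by western blot and try more DNA or other endpoints, or use knockdown for the migration work.

I'll order primers for both lengths today and schedule the scratch assays after that comparison.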